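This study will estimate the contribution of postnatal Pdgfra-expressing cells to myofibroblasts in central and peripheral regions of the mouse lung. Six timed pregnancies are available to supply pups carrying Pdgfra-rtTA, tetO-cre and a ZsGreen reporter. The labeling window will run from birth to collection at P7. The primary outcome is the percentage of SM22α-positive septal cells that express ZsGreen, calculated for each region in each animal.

An estimate based on maternal diet alone risks being too low in both regions, probably because milk delivers insufficient doxycycline. Each pup will therefore receive one intraperitoneal dose of 100 mg/kg at P0, calculated from its own weight. Dams will then receive chow containing 625 mg/kg doxycycline from that day until collection. Because support for the added injection is only qualitative, we will verify induction before analyzing the outcome, scoring ZsGreen among PDGFRα-positive cells in the first litter and in undosed animals of matching genotype.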